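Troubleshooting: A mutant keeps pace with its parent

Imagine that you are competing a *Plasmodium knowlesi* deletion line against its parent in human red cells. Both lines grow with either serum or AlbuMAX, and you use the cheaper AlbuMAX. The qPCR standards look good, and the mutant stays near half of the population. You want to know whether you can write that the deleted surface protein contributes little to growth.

A competition measures fitness in the medium where it takes place. In *P. falciparum*, a knockout can be nearly neutral with AlbuMAX and strongly disadvantaged with human serum. That has not been established for your *P. knowlesi* line, but it is reason to check before calling the deletion harmless.

Adapt mutant and parent separately to each supplement, using one base medium and one source of red cells. Start duplicate 1:1 mixtures of synchronized parasites in both media on the same day, and do not change lots midway. Measure the mutant fraction, p, at the outset and at least every second cycle for five to eight cycles. Plot ln[p/(1−p)] against cycles, using your line's own cycle length, which is shorter than 48 hours. The fall per cycle is the cost.

If the slopes differ, repeat with a new batch of serum and a complemented or independent mutant, and publish both values. If both are flat within narrow errors, return to AlbuMAX and write that the deletion costs little in the two media tested.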